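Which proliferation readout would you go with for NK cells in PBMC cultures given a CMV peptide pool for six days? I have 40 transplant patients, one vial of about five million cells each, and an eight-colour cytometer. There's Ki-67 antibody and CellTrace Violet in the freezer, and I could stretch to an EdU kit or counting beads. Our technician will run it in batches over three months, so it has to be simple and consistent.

I'd use Ki-67. It needs no labelling on day 0, costs you no cells up front, and is easier to keep consistent over three months than CellTrace Violet, whose loading and toxicity vary with fragile thawed samples. The trade-off is that it shows cells in or recently in cycle at harvest, without counting divisions.

Expect roughly three million live cells per vial. Rest them for a few hours after thawing, then plate 300,000 per well in 200 µL of RPMI with 10% human AB serum in 96-well U-bottom plates. Run triplicates of matched DMSO control and peptide pool at 1 µg/mL per peptide, plus one positive control well with 10 ng/mL IL-15. Keep cytokines out of the test wells, since the NK response to peptides depends largely on IL-2 from CMV-specific T cells and adding more would obscure it. Stain any leftover cells for baseline Ki-67, which can be high after transplantation.

For the panel, use a fixable viability dye, CD3, CD56, Ki-67, NKG2C, CD57, CD4 and a CD14/CD19 dump. This gives you adaptive NK cells and the T cell response in the same tube. Stain the surface first, then use a Foxp3-type fixation and permeabilisation kit for Ki-67. Report the percentage of Ki-67+ NK cells minus the DMSO background, pooling replicates if needed to reach about 1,000 NK events.

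Reserve single lots of serum, peptide and antibodies, mix patient groups across batches, and include an aliquot of the same CMV-responsive healthy donor every time. Pilot that donor and a seronegative one on days 5, 6 and 7 before thawing any patient vials.

CellTrace Violet, at 1 to 2 µM, is the better choice if you need division history or the pilot shows Ki-67 falling by day 6. Counting beads are worth adding only if you want to claim net expansion. I'd skip EdU, which adds a timed pulse and extra chemistry for much the same information.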